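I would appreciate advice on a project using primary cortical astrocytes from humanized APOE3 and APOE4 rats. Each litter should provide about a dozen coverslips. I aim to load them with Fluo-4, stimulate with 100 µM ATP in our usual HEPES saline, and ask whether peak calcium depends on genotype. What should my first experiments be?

Test your bath first. In one immortalized mouse pair, a few minutes without serum raises APOE3 peaks to APOE4 levels, erasing a roughly 2.5-fold difference. Rat cultures may or may not do the same.

Across three preparations, record both genotypes in your saline with and without 10% fetal bovine serum. Allow five minutes to equilibrate, and match the ATP solution to each bath.

If the genotype gap shifts, report both conditions, as nobody knows which better reflects the brain. If it holds steady and your Fluo-4 is not saturated, stay with saline.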